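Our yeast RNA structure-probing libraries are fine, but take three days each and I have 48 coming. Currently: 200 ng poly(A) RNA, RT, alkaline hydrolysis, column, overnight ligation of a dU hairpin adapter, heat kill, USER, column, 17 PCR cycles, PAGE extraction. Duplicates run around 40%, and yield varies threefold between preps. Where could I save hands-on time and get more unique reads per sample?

I would add a cleanup between heat kill and USER, then switch to beads in plates, shorten the ligation and drop individual gels. That should give you two batches of 24, each taking about a day and a half.

1. Purify before USER. Thermolabile USER II can leave most ligated hairpins uncut in heated T4 ligase/PEG mix, and these amplify poorly. Use a column that retains short single strands, digest in CutSmart for 15 minutes at 37 °C, and clean again. The gain is uncertain, so check by qPCR on a split ligation.
2. Replace columns with 1.8x SPRI cleanups where yields match, adding isopropanol if you need very short cDNAs. Neutralize the hydrolysis first, and allow for PEG carried over from ligation.
3. Try a two-hour ligation at your usual temperature, with 15 to 20% PEG 8000 if using T4 ligase. Mix thoroughly, since viscous reactions are a common source of variable yield.
4. Increase input to 500 ng if available, and amplify all the ligated material. Unique reads depend on how many molecules reach PCR.
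5. Reset cycles by qPCR on a small aliquot, stopping before plateau. Fewer cycles alone won't restore complexity.
6. Replace PAGE with two 0.9x cleanups, adjusting for insert size. If dimers persist, pool indexed libraries and run one gel.
7. Add a UMI of 8 to 10 bases. Abundant yeast transcripts and strong RT stops produce identical independent reads, so your 40% may overstate PCR duplication.

First, compare old and new protocols on two split samples, checking unique reads at equal depth and reactivity profiles. If the shorter ligation loses yield, keep it overnight, which costs no hands-on time. Keep treated samples and their controls in the same batch.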